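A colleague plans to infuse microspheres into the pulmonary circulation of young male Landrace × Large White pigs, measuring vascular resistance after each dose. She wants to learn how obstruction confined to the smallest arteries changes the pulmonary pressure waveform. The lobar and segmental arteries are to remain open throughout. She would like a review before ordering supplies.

Her choice of material is right. Had she needed severe, persistent hypertension with proximal blockage in these pigs, I would have recommended three weekly sessions of 15 cm silk strands, which produce it unaided. But her design requires open lobar and segmental arteries, and long silk plugs large vessels. It would introduce the very lesion she must exclude, whatever accounts for the size of its pressure effect. Suitably sized microspheres travel through those vessels and lodge downstream, where she wants them. She should order the microspheres and proceed as planned.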